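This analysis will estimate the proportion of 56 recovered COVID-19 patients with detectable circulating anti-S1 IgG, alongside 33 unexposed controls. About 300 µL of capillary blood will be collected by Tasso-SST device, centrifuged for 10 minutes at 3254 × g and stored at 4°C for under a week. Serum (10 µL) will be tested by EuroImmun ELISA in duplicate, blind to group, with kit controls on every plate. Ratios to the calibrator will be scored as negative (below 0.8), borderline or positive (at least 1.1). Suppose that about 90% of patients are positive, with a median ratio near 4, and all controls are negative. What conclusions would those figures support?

Let's follow the antibody from the skin to the plate. Capillary blood carries essentially the same IgG concentration as venous blood, although it can pick up some tissue fluid and haemolysis. When it clots, IgG stays in the serum, and centrifugation leaves it above the separator gel. Such gels can absorb small hydrophobic drugs, but take up very little of a large soluble protein. We should recover roughly 100 to 150 µL, ample for the assay, and fluid trapped in the clot costs us volume without changing concentration. IgG is also stable for a week at 4°C.

Could dilution or small handling losses change our count? With a median ratio near 4 and a cutoff of 1.1, a typical sample would have to lose around three quarters of its signal to stop scoring positive. Plausible losses are far smaller and would affect only samples already near the cutoff.

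At the plate, we capture antibody that binds S1 and detect the IgG fraction. Could antibodies to seasonal coronaviruses or nonspecific binding inflate the result? S1 is relatively poorly conserved among those viruses, and all 33 controls are negative. An occasional false positive remains possible, but it could not account for 90% positivity.

We can therefore conclude that about 50 of 56 recovered patients had detectable circulating anti-S1 IgG when sampled, with a 95% interval of roughly 78 to 96%, reporting borderlines separately. The controls give an observed specificity of 100%, with a lower confidence limit near 89%. The figures also support this collection method as a practical way to distinguish the groups. The few negative patients may have had weak or waning responses, so their results do not exclude past infection. The ratios are semiquantitative measures of binding and do not establish neutralisation or protection.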